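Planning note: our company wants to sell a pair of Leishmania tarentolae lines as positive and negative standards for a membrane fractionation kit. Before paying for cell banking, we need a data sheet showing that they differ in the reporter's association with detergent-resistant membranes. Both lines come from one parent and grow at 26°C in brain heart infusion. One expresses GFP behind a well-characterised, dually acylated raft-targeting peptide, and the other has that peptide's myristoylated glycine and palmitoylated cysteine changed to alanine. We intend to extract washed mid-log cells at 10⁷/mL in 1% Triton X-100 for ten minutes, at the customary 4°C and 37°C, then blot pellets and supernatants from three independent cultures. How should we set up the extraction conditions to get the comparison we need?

Which comparison does the data sheet need? It needs the difference between the lines in cold Triton, where ordered membranes resist extraction. The 37°C treatment asks whether that resistance disappears on warming, as expected for lipid-dependent association.

Does growth at 26°C undermine those temperatures? Lipid composition adapts to growth temperature, but 4°C is still well below it and 37°C above it. Leishmania has sterols and sphingolipids that form detergent-resistant membranes, and incomplete release on warming would not erase a difference in the cold.

Could detergent be limiting? A 1% solution contains about 10 mg/mL. Assuming 2 pg of lipid per cell, 10⁷ cells/mL contribute 0.02 mg/mL, so the excess is 10/0.02 = 500-fold. Even five times more lipid leaves ample detergent.

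Might the reporter pellet for another reason? The microtubule skeleton survives Triton and could trap protein, but the mutant controls for general trapping, and release at 37°C would argue against aggregation.

Does it matter that the mutant should be cytosolic? It cannot represent a membrane protein outside rafts, but it suits your stated claim that the lines differ in association with resistant membranes.

What would I do, then? I would keep your design. Split each washed culture between 4°C and 37°C, and extract at 10⁷ cells/mL for ten minutes in 1% Triton X-100 in temperature-equilibrated buffered saline with protease inhibitors. Spin all samples at the same force and for the same time, keeping the cold ones cold throughout. Load equal cell equivalents of pellet and supernatant, and report pellet signal as a fraction of their sum for each of the three cultures.

I expect the acylated reporter to be substantially pelleted at 4°C and largely released at 37°C, with the mutant soluble at both. I am fairly confident of that difference, though less sure of its size.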